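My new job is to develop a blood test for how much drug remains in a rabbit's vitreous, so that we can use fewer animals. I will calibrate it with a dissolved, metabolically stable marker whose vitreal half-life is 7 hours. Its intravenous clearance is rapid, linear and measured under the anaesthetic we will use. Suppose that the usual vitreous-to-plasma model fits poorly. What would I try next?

Anaesthesia altering clearance is the obvious suspect, but the intravenous values already include its effect.

What I am really doing is reading an upstream store from a downstream signal. That works simply only if nothing lingers between them. Otherwise the signal reflects material that left the store hours ago.

If my marker lingers after leaving the vitreous, plasma will run below the model early and above it late. I might improve the fit by lengthening the vitreal half-life, but would then count departed marker as still present. Even a quickly cleared molecule can peak at 10–24 hours, probably because of an intermediate stage whose anatomy is unknown. Other groups see early peaks, so I must test this for our marker.

My next move would be to insert one transit compartment. I would simulate it at 0.033, 0.1 and 0.3 per hour, alongside direct transfer, then sample closely from 30 minutes through 24 hours, with a tail to 42. With the vitreal and systemic rates locked at their measured values, I would fit the transit rate to those samples and compare the rise, peak and tail under both models. If transit proves much faster than vitreal loss, I can drop it. If the rates are comparable and the shape is repaired, it belongs in the calibration.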